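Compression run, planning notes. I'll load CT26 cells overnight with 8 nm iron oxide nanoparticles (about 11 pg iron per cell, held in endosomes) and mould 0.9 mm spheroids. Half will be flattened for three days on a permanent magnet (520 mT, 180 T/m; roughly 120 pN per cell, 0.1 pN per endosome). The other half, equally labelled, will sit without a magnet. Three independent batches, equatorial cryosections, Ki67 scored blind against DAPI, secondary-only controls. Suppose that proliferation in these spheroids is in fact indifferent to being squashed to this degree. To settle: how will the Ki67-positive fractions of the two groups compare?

Only the magnet group has its endosomes pulled, so could that alter cycling independently of the flattening? The force is 0.1 pN per endosome, whereas a single kinesin pulls with roughly 5 pN, and mechanosensitive proteins generally need piconewtons to respond. The 120 pN total is spread over about 1,200 endosomes, each feeling far less than it does in ordinary transport. The load becomes substantial only when summed through many cell layers, and that is the compression I intend. A static 520 mT field is also unlikely to shift proliferation, and iron loading is shared. With squashing itself having no effect, the two Ki67-positive fractions should be the same within batch scatter.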